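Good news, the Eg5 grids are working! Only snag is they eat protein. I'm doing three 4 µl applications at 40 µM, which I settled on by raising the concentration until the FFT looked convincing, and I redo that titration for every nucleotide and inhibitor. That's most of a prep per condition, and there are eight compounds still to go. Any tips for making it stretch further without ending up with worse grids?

I'd drop to two 3 µl applications and stop titrating on grids. That halves your protein per grid, and skipping the titrations should save much more. The first application mostly displaces the liquid already there, while the last sets the free motor concentration at freezing. Adsorb the microtubules, wick off nearly all the liquid, apply Eg5 for 30 to 60 seconds at high humidity, then wick and repeat. Keep 40 µM initially, and compare with your current recipe in one known condition.

The FFT's 8 nm layer line reflects order as well as occupancy, so if a compound leaves Eg5 bound but wobbly, you could be adding protein to microtubules that are already covered. Move the titration into a pelleting assay, using 20 µl reactions with 2 µM polymerized tubulin and 2, 5 and 10 µM Eg5, matching your grid buffer, nucleotide and inhibitor. That whole series uses less protein than one of your present grids. Include a tube without microtubules to catch compound-induced precipitation. Look for binding approaching one motor per dimer, then freeze at two to three times the saturating concentration.

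AMPPNP and nucleotide-free states will often decorate at 10 to 20 µM. ADP and loop 5 inhibitors such as monastrol, STLC and ispinesib favour weak binding and may need the full 40 µM, so group your compounds by mechanism and optimize one of each. For weak binders, reduce salt before adding protein: try BRB20 with no added chloride salts, exchanging just before use in case the motor aggregates. Keep the inhibitor comfortably in excess of the motor, with DMSO at about 2% or less.

If two applications give patchy decoration, try three with the first two at 10 µM and only the last at 40 µM. Premixing with microtubules is cheaper still for tight states, though it can cause bundling. Check the new recipe, and any condition with a weak layer line, with a short collection. Average aligned segments without selecting for decoration, and compare motor density relative to tubulin against bare and saturated controls. A weak line may simply mean sparse binding, but with strong motor density it indicates disorder, which can limit resolution and which more protein is unlikely to fix.

Finally, freeze single-use aliquots and screen two grids per condition before making more. One good grid usually supplies a dataset.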